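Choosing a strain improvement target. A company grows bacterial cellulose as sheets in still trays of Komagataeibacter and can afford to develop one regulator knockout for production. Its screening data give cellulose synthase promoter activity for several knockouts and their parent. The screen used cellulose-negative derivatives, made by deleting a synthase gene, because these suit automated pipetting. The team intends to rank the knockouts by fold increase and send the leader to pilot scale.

The ranking should come from cellulose-producing strains grown in still culture. Each knockout may interact differently with the synthase deletion, so a common background does not guarantee a fair comparison. An apparent doubling can all but vanish once polysaccharide synthesis is restored. Evidence for this covers only one regulator and promoter in another species, which makes a direct check necessary.

Rebuild the candidates and parent with matrix genes intact, and rank their knockout-to-parent reporter ratios with confidence intervals. Assay the cellulose-negative versions alongside solely to test for interaction, and confirm sheet yield before scaling up.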